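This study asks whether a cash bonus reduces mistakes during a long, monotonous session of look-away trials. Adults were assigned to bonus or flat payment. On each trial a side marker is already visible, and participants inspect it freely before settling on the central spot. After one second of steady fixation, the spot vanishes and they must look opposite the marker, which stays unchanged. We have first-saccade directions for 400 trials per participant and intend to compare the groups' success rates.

We will compare ordinary percent correct. Resolving accuracy by cue-to-saccade time becomes necessary when movements follow a newly appearing cue within about a quarter of a second, mixing guesses and capture with lapses. Our marker has been visible for over a second before any scored movement, so that early period has passed.

We will calculate each participant's proportion correct and estimate the group difference with a Welch 95% interval. Because reported error timing varies among laboratories, the analyst should confirm during routine quality checks that accuracy is roughly level across latencies.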